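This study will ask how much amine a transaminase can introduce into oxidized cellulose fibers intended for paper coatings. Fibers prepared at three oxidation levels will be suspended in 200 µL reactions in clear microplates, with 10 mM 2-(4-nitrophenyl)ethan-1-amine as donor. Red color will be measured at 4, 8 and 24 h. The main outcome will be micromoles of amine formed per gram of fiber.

Plates will be sealed with clear adhesive film and shaken inverted at 37 °C and 600 rpm, which lays the red precipitate on the film as a transparent layer. Each reading will be taken upright through the original seal, averaging nine positions at 440 nm. Resuspending and resealing would remove accumulated signal. Pyruvate standards, reacted identically to completion over 24 h, will span the approximately linear range of 0.1–1.0 mM.

Fibers might hold color back, as gelling galactomannan does. A spare plate will therefore carry each fiber preparation, standards and matching blanks without transaminase. At its endpoint, we will peel and rinse the film and obtain separate blank-corrected readings of film and liquid.

Yield will equal concentration in mM multiplied by 0.2 mL and divided by grams of fiber, with low yields verified independently. Preparations that deposit color like the standards will use the pyruvate curve after blank subtraction. Those leaving substantially more behind will be calibrated in their own fiber suspension and confirmed by direct amine analysis.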